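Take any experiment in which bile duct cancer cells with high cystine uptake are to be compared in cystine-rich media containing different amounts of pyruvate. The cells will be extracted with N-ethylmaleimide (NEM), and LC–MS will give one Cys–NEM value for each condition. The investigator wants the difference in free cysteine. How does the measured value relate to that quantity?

Let F be free cysteine. In these cells, pyruvate binds further cysteine as 2MTDC, an adduct that NEM extraction depletes. An irreversible trap draws cysteine from any adduct that reverses during handling. Calling the released amount R, we have

Cys–NEM = F + R.

This sum is chemically available cysteine, and a constant sum does not establish a constant F. Added pyruvate raises 2MTDC without lowering Cys–NEM. A fall in F is likely but unproven, so we must estimate the adduct's contribution.

First, match pyruvate if possible. Otherwise extract parallel wells, including the most different conditions. Use 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7, for Cys–NEM. Use 500 µL of plain 80% methanol per well for 2MTDC and triose phosphates, keeping that extract unspiked. It cannot quantify cysteine.

Next, pre-react a known amount of cysteine with excess pyruvate and run it through both solvents. Let D be the 2MTDC signal in plain solvent minus that in NEM, and C the Cys–NEM signal. If the reference is nearly all adduct and responds like the samples, then

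bound share ≈ (sample D / reference D) × (reference C / sample C).

The irreversible conjugates 1DC and 3GC cannot replace this estimate. They depend on triose phosphates as well as cysteine and are exported, so their fall with pyruvate could reflect drained triose phosphates. Measure them in either extract, and check spent medium.

For their relative standards, react 2.5 mM 3,3-D2-cysteine separately with 1 mM dihydroxyacetone phosphate (1DC) or glyceraldehyde-3-phosphate (3GC). Dilute each in ten volumes of NEM solvent, then the 3GC solution 1:10 in the 1DC solution. Reconstitute dried samples in this at 40 µL per µL of cell volume, and confirm peaks by retention time and MS/MS.

If the share is small, keep the usual assay. If it is substantial and differs between conditions, report 2MTDC separately, adding the conjugates as support only when triose phosphates and export are steady.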